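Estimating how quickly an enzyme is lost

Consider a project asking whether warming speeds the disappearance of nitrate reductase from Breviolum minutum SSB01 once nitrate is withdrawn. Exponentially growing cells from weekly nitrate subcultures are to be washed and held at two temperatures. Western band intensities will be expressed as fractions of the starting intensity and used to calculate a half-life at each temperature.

Every fraction depends on a starting band from routinely subcultured cells. In SSB01 that band is faint, erratic or missing despite growth on nitrate, leaving no dependable denominator. Nitrogen starvation followed by refeeding supplies a reproducible one. Hold cells in nitrogen-free f/2 for four days, add 500 μM nitrate without ammonium under light, and blot samples from three and six hours. Begin subsequent withdrawal experiments at whichever time gives the clearer 110 kDa band. Sample frequently, since it normally vanishes within six hours, and report the half-lives as those of induced cells.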